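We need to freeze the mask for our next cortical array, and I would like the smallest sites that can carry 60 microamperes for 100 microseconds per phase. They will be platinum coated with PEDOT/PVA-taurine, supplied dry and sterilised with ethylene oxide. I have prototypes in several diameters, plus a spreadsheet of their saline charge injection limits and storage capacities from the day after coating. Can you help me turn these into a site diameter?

Your diameter depends on the injection limit that survives processing, which the spreadsheet does not yet contain. Drying followed by ethylene oxide is likely to lower it, so sites sized from fresh coatings could be too small. Preserved storage capacity would not rule this out. Support for the decline is limited and no standard allowance exists, so measure it before committing the mask.

Send the prototypes through your real drying, sterilisation and aeration cycle, then rehydrate them fully. Using the earlier saline setup, apply balanced biphasic pulses of 100 microseconds per phase. Find the current that gives −0.6 V against Ag/AgCl at the close of the cathodic phase, once access voltage is removed. The limit equals this current times phase duration over geometric area. Average by diameter within each array, and compare with the spreadsheet to see your loss.

Your pulse carries 6 nC, so the minimum area is 6 nC divided by the sterilised limit, and diameter is 2 × √(area/π). Use the low end of the values from similarly sized sites. Leave additional room and verify polarisation after implantation, since tissue limits cannot be read from saline.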